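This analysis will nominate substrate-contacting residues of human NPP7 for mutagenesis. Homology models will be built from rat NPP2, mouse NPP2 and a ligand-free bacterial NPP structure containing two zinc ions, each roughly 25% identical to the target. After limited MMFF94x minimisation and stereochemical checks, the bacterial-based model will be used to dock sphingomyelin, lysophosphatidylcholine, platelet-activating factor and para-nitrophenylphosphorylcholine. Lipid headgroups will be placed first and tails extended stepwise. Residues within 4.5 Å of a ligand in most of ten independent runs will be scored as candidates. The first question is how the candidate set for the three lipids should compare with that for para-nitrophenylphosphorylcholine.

I picture each substrate arriving at the enzyme. All four carry phosphocholine, so each must bring its phosphate to the two zinc ions and the catalytic threonine, and settle its choline nearby. Para-nitrophenylphosphorylcholine then has only a small aromatic leaving group to accommodate. Lysophosphatidylcholine and platelet-activating factor each trail a backbone and one long chain, while sphingomyelin trails two chains, so they reach surface that the small substrate cannot.

Would they meet the wrong pocket because the template was empty? That would require binding to close a lid or shift the backbone enough to replace the residues lining the site. The NPP catalytic core is largely preorganised and held together by its metals, and this template has both zincs. I would expect mostly small side-chain adjustments, which could move borderline residues across the 4.5 Å cutoff but would hardly reverse the comparison. At 25% identity, loop and alignment errors concern me more, although they too mainly affect which peripheral residues get named.

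I also wonder whether the tails will stay put. An anchored headgroup should find much the same contacts in every run, whereas a flexible chain can lie in several directions. The majority rule will therefore discard some distal contacts. To erase the difference entirely, though, even the backbone and first few chain carbons would have to wander, and their attachment to the phosphate limits that.

I expect the lipids to give a larger candidate set that contains most or all of the para-nitrophenylphosphorylcholine set. The shared residues should surround the zinc, phosphate and choline positions, and the extra ones should be mostly hydrophobic or aromatic residues along the backbone and chains, probably most numerous for sphingomyelin. Mutating shared residues should tend to affect all four substrates, while the lipid-only residues are the less certain but appropriate candidates for substrate-selective effects.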